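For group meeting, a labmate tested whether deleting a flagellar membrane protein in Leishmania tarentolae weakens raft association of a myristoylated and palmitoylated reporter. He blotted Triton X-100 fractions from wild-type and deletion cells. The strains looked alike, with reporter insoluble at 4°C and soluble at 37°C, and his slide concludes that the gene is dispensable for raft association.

His blots place the reporter in detergent-resistant membranes in both strains, but say little about how firmly. Weak association often survives 4°C, and strong association still yields at 37°C, so both conditions favour a match.

He should add a temperature at which wild-type reporter is only beginning to come out. Since 20°C is a lightly tested suggestion, he should bracket it using wild type, then commit to one value.

At all three temperatures, he should incubate washed cells (10⁷/mL) for 10 minutes in equilibrated 1% Triton, controlling the middle temperature closely. He then pellets them (1,000 × g, 5 minutes), clears the supernatant at the same temperature (17,000 × g, 10 minutes), and blots equivalent amounts. Cytosolic GFP controls should never pellet. Welch's t-test on background-corrected pellet/soluble ratios, from a minimum of three biological replicates, provides the comparison at the new temperature.

If the deletion strain releases more reporter only there, and imaging shows normal membrane localization, his slide should read "association weakened, mechanism unknown."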